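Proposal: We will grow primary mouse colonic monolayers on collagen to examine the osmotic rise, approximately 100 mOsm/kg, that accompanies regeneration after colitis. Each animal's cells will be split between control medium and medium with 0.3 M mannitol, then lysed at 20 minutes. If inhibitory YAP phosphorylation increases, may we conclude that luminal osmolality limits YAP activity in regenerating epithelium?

Review: Variation between mice would ordinarily concern me, but each animal supplies its own control.

My reservation is the extrapolation from a threefold exaggeration of the stimulus. As a stress grows, additional pathways can switch on and override those that answered first, so the exaggerated version need not resemble the original even in sign.

An increase with 0.3 M mannitol would therefore describe severe hyperosmolarity only. You might cast the lumen as an obstacle to repair and miss a signal that promotes it.

In transformed human lines, sorbitol at 0.2 M or above raises YAP phosphorylation, whereas the colon-equivalent 0.1 M can lower it within 20 minutes and induce target genes. The mild response requires OXSR1, apparently without NLK. Results differ among laboratories, and for primary cells and mannitol a reversal is only a suspicion.

Please settle it with 0, 0.05, 0.1, 0.2 and 0.4 M mannitol at matched density and time, with sorbitol in parallel. Measure phospho-S127 and phospho-S381 against total YAP, plus Ctgf and Cyr61 transcripts. A reversal would appear as phosphorylation below control at low doses and above it at high ones. Make 0.1 M the primary comparison for your claim about regeneration.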